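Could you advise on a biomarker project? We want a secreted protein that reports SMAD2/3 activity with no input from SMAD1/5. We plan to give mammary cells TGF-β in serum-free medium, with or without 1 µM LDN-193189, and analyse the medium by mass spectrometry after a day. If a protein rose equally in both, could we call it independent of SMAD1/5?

Not from a comparison that treats reduced activity as none. A small remainder can support a nearly full response. Flies with a supposed null mutation in the receptor Draper prune their neurons mostly normally because some protein survives, whereas a true null disrupts pruning. Your drug could similarly let a SMAD1/5-dependent protein pass as independent.

LDN-193189 at 1 µM shuts down BMP-induced SMAD1/5 phosphorylation but only dampens that induced by TGF-β, perhaps because inhibited ACVR1 still positions SMAD1/5 for TGFBR1. Add 0.125–0.25 µM SB-431542 with it. Check at one hour that phospho-SMAD1/5 is back to baseline and phospho-SMAD2 mostly retained. Shortlist the proteins still induced under that combination, and confirm them in cells lacking SMAD1 and SMAD5 if you can.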